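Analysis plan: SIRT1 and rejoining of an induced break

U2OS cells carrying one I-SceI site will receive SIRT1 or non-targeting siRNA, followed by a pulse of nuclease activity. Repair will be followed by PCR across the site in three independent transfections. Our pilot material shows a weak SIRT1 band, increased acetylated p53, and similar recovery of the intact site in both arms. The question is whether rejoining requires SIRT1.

We will measure SIRT1 occupancy and H4K16 acetylation at the break throughout repair before interpreting the PCR. A pool too small to keep p53 deacetylated may still supply one site.

Chromatin will be collected before induction, at its end, and provisionally 4, 16 and 24 hours later, with timing adjusted to recruitment in the transfected controls. Westerns and repair PCR will use the same harvests, and cutting must be comparable between arms.

Chromatin immunoprecipitation will cover SIRT1, H4K16ac, total histone and IgG, with identical antibodies across arms and amplicons beside the cut and at a distant locus. Using IgG-subtracted percent input, residual occupancy will be knockdown divided by control, calculated only where the control clearly exceeds background. Acetylation will be normalized to histone, and recruitment judged against uncut cells.

We will call SIRT1 dispensable only if repair is normal while occupancy stays near background and acetylation stays elevated. Otherwise, normal repair will be reported as unchanged at the depletion achieved, with the requirement unresolved, and we will repeat these measurements in a knockout.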